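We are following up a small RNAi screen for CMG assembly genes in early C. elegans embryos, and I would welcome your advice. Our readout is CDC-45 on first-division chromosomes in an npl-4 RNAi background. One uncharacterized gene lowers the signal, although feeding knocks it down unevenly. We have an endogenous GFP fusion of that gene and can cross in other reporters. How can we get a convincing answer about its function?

Change when you look before you improve the knockdown. Even complete loss of mitotic CDC-45 would fit two explanations: the helicase never formed, or it formed and never started.

1. Drop npl-4 RNAi. Deplete your fusion with GFP RNAi and verify that its fluorescence disappears. Use mCherry reporters, with GINS and histone in parallel strains if necessary.
2. Start movies of the female pronucleus as the second meiotic division finishes. Both faults slow decondensation, exposing whatever is bound to the compact chromosomes. By pronuclear migration you have missed your chance.
3. Calibrate decondensation time and GINS enrichment over nucleoplasm against untreated worms, assembly-defective dnsn-1 RNAi and the activation-delayed mcm-10 deletion.
4. Read GINS in the delayed embryos. Its persistence points to activation, which you should support by finding CDC-45 there too. Check that tag, because mCherry can partly impair CDC-45. Absence of GINS points to assembly, once you have excluded poor licensing and low nuclear GINS.

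If the effect is slight, repeat in the mcm-10 deletion. Losing a partly redundant activator should extend the delay while CMG still accumulates.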